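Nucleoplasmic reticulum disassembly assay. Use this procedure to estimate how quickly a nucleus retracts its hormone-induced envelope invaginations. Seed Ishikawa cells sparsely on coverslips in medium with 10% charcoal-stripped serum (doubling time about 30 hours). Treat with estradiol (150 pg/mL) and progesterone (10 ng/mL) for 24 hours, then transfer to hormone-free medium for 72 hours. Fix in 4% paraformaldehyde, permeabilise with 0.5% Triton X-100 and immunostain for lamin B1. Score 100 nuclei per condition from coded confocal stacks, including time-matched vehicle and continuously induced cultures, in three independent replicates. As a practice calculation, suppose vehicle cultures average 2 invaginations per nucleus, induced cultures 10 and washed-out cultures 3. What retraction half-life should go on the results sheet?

Enter "retraction half-life not determinable". The excess over vehicle falls from 8 to 1 in 72 hours, giving an apparent half-life of 24 hours, but this describes a dividing population and cannot be assigned to retraction.

With a 30-hour doubling time, the washout spans about 2.4 cell cycles. At each mitosis the lamina disassembles and the envelope is rebuilt, so almost none of the scored nuclei existed when the hormones were removed. Even if the extra invaginations were simply shared between daughters, the roughly fivefold dilution would leave about 3.5 per nucleus in total, close to the observed 3, with no retraction at all. Loss at mitosis with incomplete re-formation could give the same count. Neither control separates these possibilities.

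To measure retraction, follow individual nuclei live with a fluorescent envelope marker after washout, ending each track before mitosis. Alternatively, fix a series of time points from cultures held in interphase, after confirming that the arrest itself does not alter the counts.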